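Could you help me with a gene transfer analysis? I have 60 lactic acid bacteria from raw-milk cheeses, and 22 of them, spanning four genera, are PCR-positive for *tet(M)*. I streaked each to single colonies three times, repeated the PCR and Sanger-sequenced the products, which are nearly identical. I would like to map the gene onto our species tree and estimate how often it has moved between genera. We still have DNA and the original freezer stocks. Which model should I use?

A tree annotated now could show transfers into organisms that never had the gene. Trace DNA from one cheese resident could explain matching amplicons across all four genera. Sanger sequencing cannot tell whose template was amplified, and even five restreaks may leave it detectable.

First, establish which isolates have roughly one or more copies per genome. Using equal DNA inputs from early purified stocks, run replicate qPCRs for *tet(M)* and a single-copy chromosomal reference validated for each genus. Include a noncarrier, an extraction blank and, if available, a verified carrier. Check melting curves, convert Cq to copies with quantified standards, and divide target copies by reference copies.

Next, plot the log ratios. Ratios near 1 or higher support carriage, while those around 0.001 or lower are trace signals. Retest separate colonies from intermediate isolates. These cutoffs are not validated, so sequence genomes from each group.

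Finally, model transfer using only supported carriers, comparing the gene's flanking regions in their genomes. If they all belong to one genus, this collection offers no evidence of movement between genera.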